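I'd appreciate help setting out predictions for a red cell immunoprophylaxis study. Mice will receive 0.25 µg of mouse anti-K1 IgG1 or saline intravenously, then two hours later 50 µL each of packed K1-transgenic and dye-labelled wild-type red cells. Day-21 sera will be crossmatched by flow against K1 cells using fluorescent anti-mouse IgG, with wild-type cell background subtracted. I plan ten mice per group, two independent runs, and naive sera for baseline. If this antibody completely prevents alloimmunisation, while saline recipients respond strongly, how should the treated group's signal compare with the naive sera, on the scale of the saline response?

A flow crossmatch detects any mouse IgG bound to K1 cells, whoever made it, so it is worth estimating how much injected antibody could remain. A 0.25 µg dose distributed through roughly 2 mL of plasma and accessible tissue fluid gives about 125 ng/mL. With a half-life of around a week, that falls to roughly 15 ng/mL by day 21. This is a generous estimate, because several hundred million transfused K1 cells will bind antibody and remove much of it as they are cleared or lose antigen. A strong active response would be expected to reach micrograms per mL, roughly a hundredfold higher or more, so the residue is negligible on your scale.

With complete prevention, the treated group should therefore sit at essentially the naive baseline. Setting naive sera to 0% and the saline response to 100%, predict approximately 0% for treated mice in both runs. Individual values will scatter around baseline, and some may be slightly negative after wild-type subtraction, while the saline recipients stand well above both groups.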